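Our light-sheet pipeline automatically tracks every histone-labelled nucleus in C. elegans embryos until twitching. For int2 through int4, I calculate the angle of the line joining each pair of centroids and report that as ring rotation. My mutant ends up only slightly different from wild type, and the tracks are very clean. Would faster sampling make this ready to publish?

Faster sampling would still measure nuclei, which can reach dorsal and ventral positions without their cells rotating. A severe defect can therefore give nearly normal angles. Add membrane labels for the gut and surrounding tissues, then reslice perpendicular to the gut axis. Measure both edges of each cell pair's interface against the dorsal and ventral midlines. Accept rotation only when both move in the same sense and the cells finish centred dorsally and ventrally. Keep your tracks, because knowing which cell started on the right lets you recognise reversed rotation.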